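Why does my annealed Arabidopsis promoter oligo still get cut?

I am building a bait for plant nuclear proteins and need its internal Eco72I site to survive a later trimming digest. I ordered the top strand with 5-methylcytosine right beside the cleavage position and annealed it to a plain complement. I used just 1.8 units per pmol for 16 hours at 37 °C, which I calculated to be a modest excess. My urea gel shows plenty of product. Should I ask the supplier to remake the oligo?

A perfectly good oligo can do this. Your duplex is hemimethylated, and at that dose and time you should expect Eco72I to cut very roughly half of it. Placing the methyl beside the cleaved bond does not ensure protection, and methylating only the bottom strand also allows partial cutting. Unit calculations cannot predict this, because units are defined on a different substrate.

The practical fix is to order the complement methylated too, since fully methylated sites stay almost entirely intact. Get a plain top strand as well, so that you can check the whole system:

1. Anneal all four pairings of plain and methylated strands.
2. Digest them side by side under your trimming conditions, keeping units per site equal.
3. Confirm that the plain duplex is completely cut and the doubly methylated one survives. That survival also clears your supplier.
4. Measure cut signal over total signal for the two mixed duplexes on a 20% polyacrylamide gel with 8 M urea. Add a native gel to distinguish nicks from double-strand breaks.

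The evidence behind "half" is thin, so your flanking sequence may give a different fraction.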